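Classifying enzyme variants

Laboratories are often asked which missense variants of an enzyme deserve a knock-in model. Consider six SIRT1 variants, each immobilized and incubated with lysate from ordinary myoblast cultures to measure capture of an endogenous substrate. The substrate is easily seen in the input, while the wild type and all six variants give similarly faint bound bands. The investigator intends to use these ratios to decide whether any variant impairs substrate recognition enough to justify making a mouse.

A loss of recognition can be measured only when the wild type captures clearly more than background. Here the myoblasts may have deacylated most of the substrate while still alive, leaving every bait with a product it holds weakly. Normal and defective variants would then look alike. An antibody to total protein gives no warning, and changing the lysis buffer cannot reattach the missing groups.

Build up the modified substrate first. Culture myoblasts for 24 hours with 10 mM nicotinamide, keeping a vehicle-treated set for comparison. Divide each lysate among equal amounts of wild-type, variant and tag-only resins, and leave NAD⁺ out of the binding mixture. Subtract background and normalize to the matching input. Once wild-type capture is convincing, divide each variant's value by the wild-type value from the same treated lysate, and base the choice of model on reproducible deficits.

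This exposure is a starting point that has not been widely validated. Confirm by immunoprecipitation that substrate acylation increases, and alter dose or duration if the cells suffer or the protein declines. If wild-type capture stays faint, leave the variants unclassified.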